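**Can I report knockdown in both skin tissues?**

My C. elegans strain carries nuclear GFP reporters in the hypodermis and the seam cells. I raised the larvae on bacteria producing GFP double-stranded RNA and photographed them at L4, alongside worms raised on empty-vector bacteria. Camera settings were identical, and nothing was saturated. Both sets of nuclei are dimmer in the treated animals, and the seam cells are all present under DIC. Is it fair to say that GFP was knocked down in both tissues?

**Best answer:** Yes. Assuming that both tissues are silenced goes wrong when the RNA is made inside just one. A hairpin driven by the hypodermal promoter dpy-7syn1 can leave the seam bright despite intact systemic RNAi. Evidence for that is thin and results on spread vary between labs, so such constructs need reporter checks in both tissues.

Your worms ate their RNA, however. It travels from the gut through the body, with no tissue-specific promoter restricting it. Subtract background, compare each tissue with its empty-vector control, and report knockdown in both.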